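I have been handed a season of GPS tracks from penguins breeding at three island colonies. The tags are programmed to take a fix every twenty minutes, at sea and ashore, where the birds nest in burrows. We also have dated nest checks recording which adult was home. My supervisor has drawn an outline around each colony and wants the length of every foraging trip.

Outlines only work if every homecoming leaves a fix. An unrecorded visit fuses two trips, and flagging the gap repairs nothing. I should compute spare time = gap − (d1 + d2)/v, using colony distances before and after the silence and commuting speed v. If a bird vanishes inbound and returns outbound with time for a visit, I'll split, tuning thresholds per colony and corroborating with nest checks. Arrival is d1/v after the last fix, and departure is d2/v before the next. I'll test this on known trips, since thresholds are local.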